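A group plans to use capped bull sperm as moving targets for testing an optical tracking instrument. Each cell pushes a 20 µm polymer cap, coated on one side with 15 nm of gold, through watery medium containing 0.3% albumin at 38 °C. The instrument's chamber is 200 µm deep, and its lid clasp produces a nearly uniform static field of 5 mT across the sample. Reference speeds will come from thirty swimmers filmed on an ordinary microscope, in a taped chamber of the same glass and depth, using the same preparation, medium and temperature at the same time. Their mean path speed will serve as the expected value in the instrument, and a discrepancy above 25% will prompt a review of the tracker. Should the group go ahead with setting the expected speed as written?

The one stated difference that catches my eye is the 5 mT field, so I want to know whether it could change the swimming speed. A nickel or iron coating would turn the caps like compass needles, but gold, ordinary polymer and cells are only feebly magnetic, and a nearly uniform field exerts almost no pull.

To be generous, I'll assume a solid 20 µm sphere of about 4 × 10⁻¹⁵ m³, a susceptibility contrast of 10⁻⁵, and a field that vanishes over a centimetre, giving 0.5 T/m. The force is susceptibility times volume times field times gradient, divided by the vacuum permeability: 10⁻⁵ × 4 × 10⁻¹⁵ × 0.005 × 0.5 / (1.3 × 10⁻⁶), or about 8 × 10⁻¹⁷ N. At an assumed 20 µm/s, Stokes drag is 6π × 0.0007 Pa s × 10⁻⁵ m × 2 × 10⁻⁵ m/s, or about 3 × 10⁻¹² N. Even a hundredfold error in my assumptions leaves the pull negligible. Diamagnetic alignment of sperm needs fields on the tesla scale, and would chiefly alter heading anyway.

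Could the chambers differ in other ways? Wall drag, sticking and declining motility all affect speed, but the glass, depth, medium, temperature, preparation and timing are matched. The cap's load is also present in both.

That leaves me wondering whether thirty swimmers are enough. If I assume a cell-to-cell spread of 30%, the standard error is 30%/√30, or 5.5%. Comparing with a similar sample gives 5.5% × √2, or about 8%, comfortably inside 25%. Twice that spread would produce occasional false alarms, so I can't guarantee the margin, but the films will reveal the spread and the only consequence is a review.

I would go ahead as written. I expect a working tracker to agree within 25%, and I am very confident that the clasp's field won't matter.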